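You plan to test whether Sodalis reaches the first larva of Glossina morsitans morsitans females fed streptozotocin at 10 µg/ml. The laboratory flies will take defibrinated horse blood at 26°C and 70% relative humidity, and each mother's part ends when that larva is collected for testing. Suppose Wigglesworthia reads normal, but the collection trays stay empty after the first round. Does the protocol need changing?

Declaring the run a failure would discard usable samples. Streptozotocin at 2.5–20 µg/ml atrophies ovaries despite normal Wigglesworthia density, but deposition stops only after the first cycle. That matters when founding a line, which calls for 0.5 µg/ml in every meal and larval counts through at least cycle two. Your question needs only first larvae. Allow spare females, since each gives one at most, and test the larvae for Sodalis with those of untreated mothers as positive controls. Keep the dose at 10 µg/ml.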